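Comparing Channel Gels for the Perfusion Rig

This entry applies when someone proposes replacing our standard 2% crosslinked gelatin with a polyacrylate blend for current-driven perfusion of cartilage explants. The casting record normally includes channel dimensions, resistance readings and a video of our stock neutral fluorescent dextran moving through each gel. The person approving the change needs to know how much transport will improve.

1. Run 3, 10 and 70 kDa dextrans, plus a cargo-sized one, in both gels. Across that range, mobility can halve in gelatin yet climb by half in the blend, tripling the apparent advantage.
2. Calculate mobility as (field-on speed − field-off speed)/field, in triplicate channels with explant medium, to allow for diffusion and medium effects.
3. Quote each size's ratio separately unless both gels show the same proportional change within error, because hindrance need not cancel.
4. Verify the trends for every recipe, since evidence is limited and other labs' findings are mixed.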